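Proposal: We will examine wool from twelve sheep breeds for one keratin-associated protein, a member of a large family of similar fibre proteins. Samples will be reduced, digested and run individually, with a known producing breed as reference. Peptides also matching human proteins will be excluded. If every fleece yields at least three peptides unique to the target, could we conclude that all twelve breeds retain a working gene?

Review: Contamination from handlers' hair and skin is the familiar concern, but excluding human matches deals with it.

My difficulty is that the inference runs from a few detections to presence, without establishing what absence looks like. An assay with a background can give unanimous positives whether or not the samples differ. Shotgun runs can assign several unique peptides to a family member whose gene is missing, possibly through carryover or mistaken matches to relatives. Whether wool does so needs checking, but it is rich in related proteins, and your reference will share the instrument. Three peptides per fleece could thus conceal a real loss.

Include wool from a known negative animal if one exists. Provided that exclusive peptides span the target, express each fleece's coverage relative to all residues they reveal across the study, and plot it against the mean abundance of a fixed, non-overlapping set. Use an abundant relative to check that extraction is steady, and retain individual runs, since mixed TMT batches make coverage misleading. Claim presence only where signal is strong and nearly continuous. A separate group with sparse, weak peptides should be reported as probably lacking the protein, with genomic sequencing to determine whether the gene itself is lost.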